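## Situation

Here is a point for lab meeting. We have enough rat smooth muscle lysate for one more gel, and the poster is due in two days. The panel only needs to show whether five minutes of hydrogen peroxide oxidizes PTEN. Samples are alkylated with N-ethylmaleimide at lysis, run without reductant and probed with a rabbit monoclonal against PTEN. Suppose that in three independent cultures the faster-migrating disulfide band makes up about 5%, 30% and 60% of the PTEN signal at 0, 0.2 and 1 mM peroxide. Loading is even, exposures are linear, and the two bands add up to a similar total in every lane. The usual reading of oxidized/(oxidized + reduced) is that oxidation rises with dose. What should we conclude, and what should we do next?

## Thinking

Your ratio assumes that the antibody sees both forms of PTEN about equally, so that is where I would look for trouble. A monoclonal can prefer one form on a nonreducing blot, and the two forms might transfer differently. But if the oxidized form were detected much better or worse, the summed signal would rise or fall as more than half of it moved into that band. Your totals stay similar with even loading and linear exposures. A modest bias could remain, but it could hardly create a progression from 5% to 30% to 60%.

The same totals argue against another possibility, that peroxide degrades reduced PTEN or drives it into large complexes and thereby inflates the fraction. The lower band gains about what the upper one loses, as expected for conversion.

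Could the oxidation have happened after lysis? N-ethylmaleimide is there to block free thiols at that point, and the untreated samples stay near 5%, so handling alone contributes little. Carried-over peroxide would have to outrun the alkylator, which is unlikely under normal blocking conditions.

Might the faster band be a cleavage product? Running the remaining lysate with reductant would test that directly. However, it is established behavior for PTEN that peroxide joins its catalytic cysteine to a nearby one, producing a compact form that runs faster without reductant. That comes from knowledge of the protein, and your five-minute, dose-dependent shift matches it closely. The extra gel would be very unlikely to change this panel.

You have not measured phosphatase activity or shown that physiological signals do the same thing, but the poster needs neither claim. For the question it does ask, three independent cultures agree on a large effect.

I would conclude with high confidence that five minutes of hydrogen peroxide oxidizes PTEN in these cells, increasingly so over the doses tested. Make the panel now from a representative blot and the three cultures' values, plotted as the oxidized percentage of total PTEN signal. You can leave the last of the lysate in the freezer.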